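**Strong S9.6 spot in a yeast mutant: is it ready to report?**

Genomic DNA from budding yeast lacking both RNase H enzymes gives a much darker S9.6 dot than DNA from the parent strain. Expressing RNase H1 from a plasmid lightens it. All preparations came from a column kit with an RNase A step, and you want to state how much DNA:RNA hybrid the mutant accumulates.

Treat every preparation with RNase III, and report only the signal that added RNase H removes. S9.6 also binds double-stranded RNA, which can survive the kit because RNase A prefers single strands. The plasmid result cannot settle the matter, since structured RNA may rise and fall along with R-loops.

Extract the strains identically, using about half the usual RNase A to spare hybrids. For each, set up two 300 ng aliquots in RNase III buffer. Give both about 2 units of RNase III, and give one RNase H as well. After three hours at 37°C, extract with phenol/chloroform, precipitate with ethanol, and spot half of each on one membrane.

Hybrid signal = RNase III spot − double-digest spot.

Calculate this within each strain, because the parent's background need not match the mutant's. If a double digest is not nearly blank, repeat with more enzyme or time, and never count the residue. The mutant may well retain a real excess, but describe its size as approximate. Until then, call the spot "S9.6-reactive material."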